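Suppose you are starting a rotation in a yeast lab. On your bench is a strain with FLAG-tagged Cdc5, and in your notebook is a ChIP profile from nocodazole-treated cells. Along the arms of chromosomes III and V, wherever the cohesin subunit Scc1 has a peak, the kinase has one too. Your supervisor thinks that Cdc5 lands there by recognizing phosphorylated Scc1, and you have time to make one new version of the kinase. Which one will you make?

Make W517F/V518A/L530A, and let me explain why, because this decision matters more than anything you do afterward. The polo-box holds its target with a pincer for the phosphate and a cleft for the neighboring peptide. You will be tempted to break the pincer with H641A/K643M, which works well in a test tube. But in a cell you would lose only about a third to a half of your signal, and you would tell your supervisor that docking is partly optional. Damage the cleft, tryptophan included, and almost everything goes. W517F/H641A/K643M would get you there as well.

Why does the pincer mutant hang on? Perhaps the cleft and several docking sites on the partner provide enough grip. That idea has not been tested.

Now, your mutant cannot keep yeast growing, so you carry a repressible normal gene as well and drive the tagged mutant from the native promoter. You hold the cells in G1, give them about 30 minutes of repression, and let them run into nocodazole, still repressed.

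Then you measure several of those arm peaks. Skip the centromeres, where Cdc5 is scarce relative to cohesin. Working in ChIP over input, take mutant minus untagged, and divide by wild type minus untagged. That tells you what fraction remains.

Say it is close to zero. Are you finished? You still need a blot showing equal protein, and even then you might have disturbed the fold. So the follow-up is to turn to Scc1, swap candidate serines and threonines for alanines in batches, and make sure it still binds chromosomes. The Cdk sites alone will not do it. Removing serines 183, 194, 195, 219 and 220 together will.

Keep two limits in mind. Cdc5 stays at subtelomeres even with the damaged cleft, so other routes can survive. And my rough numbers describe just this kinase with this partner. If you move to another, try both kinds of mutant in cells.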